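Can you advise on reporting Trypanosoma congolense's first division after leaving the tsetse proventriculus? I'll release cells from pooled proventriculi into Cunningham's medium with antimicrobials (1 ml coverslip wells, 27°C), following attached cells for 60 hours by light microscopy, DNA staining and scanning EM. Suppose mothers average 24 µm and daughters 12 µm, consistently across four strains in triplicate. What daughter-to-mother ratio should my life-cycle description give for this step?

Let's start with 12 over 24, which is 0.5, and ask what our handling could have done to it.

First we have the medium, antimicrobials and glass. Cunningham's supports the tsetse stages, 27°C suits them, and routine antibacterial doses should do little to their shape. Glass supplies an attachment surface, standing in for the proboscis lining where these cells normally settle. Could that combination invent an unequal division? It would have to shift division from equal products to a twofold difference, consistently in four strains. Stress would more likely give us stalled cells, irregular shapes and abnormal numbers of nuclei or kinetoplasts, which our DNA staining would reveal. Agreement between strains cannot exclude a shared culture effect, but altered timing is much more plausible than a new kind of division.

Then we have fixation, staining and drying for EM. These can shrink cells by very roughly 10 to 20%, but mother and daughter should shrink similarly. Even a 10% difference between them moves us only to about 0.45 or 0.55. We should simply take both lengths from the same method.

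Finally, both cells can change length over 60 hours, and washing can remove loose daughters. Pairs measured at or just before separation keep us tied to the division itself.

So we report a daughter-to-mother length ratio of about 0.5, or 1:2. We describe an asymmetric first division producing a daughter of about 12 µm from a mother of about 24 µm, as observed in attached proventricular cells in vitro.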